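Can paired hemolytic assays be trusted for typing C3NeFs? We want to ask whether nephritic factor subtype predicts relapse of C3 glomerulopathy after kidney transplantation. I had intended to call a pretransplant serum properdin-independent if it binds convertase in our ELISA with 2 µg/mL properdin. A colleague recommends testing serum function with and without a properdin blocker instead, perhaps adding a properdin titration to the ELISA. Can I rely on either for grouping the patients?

Rely on the paired assay, since function defines the subtypes. Without it, you would mix your relapse groups: most sera that stabilize convertase only under properdin blockade remain positive in your ELISA, where properdin reduces binding only partly. Whole-serum testing alone misses them.

Mix each serum 1:1 with normal serum and measure stabilization with and without Salp20, using separate healthy donor cutoffs. Activity only with Salp20 means inhibited, only without it means dependent, and in both means independent. Titration gives supporting evidence but has no firm dividing line, so group your patients by the hemolytic results.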